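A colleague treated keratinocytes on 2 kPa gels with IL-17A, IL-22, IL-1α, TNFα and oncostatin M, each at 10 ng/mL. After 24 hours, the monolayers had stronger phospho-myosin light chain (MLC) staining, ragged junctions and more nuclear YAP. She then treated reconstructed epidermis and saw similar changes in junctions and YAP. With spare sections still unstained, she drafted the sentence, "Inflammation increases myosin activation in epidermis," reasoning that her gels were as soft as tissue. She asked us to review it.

The sentence probably has the direction wrong. Within a day, this mixture can reduce MLC phosphorylation in stratified epidermis while increasing it in monolayers. The monolayer increase persists across 0.5–50 kPa, so choosing a soft gel does not make it transferable. Damaged junctions and nuclear YAP occur in both systems and cannot settle the matter.

Anchorage may explain the difference. Inflammation enlarges the matrix adhesions that monolayers pull against, but weakens the junctions that suprabasal cells depend on. It also impairs the differentiation that appears to build junctional phospho-MLC. Both ideas remain hypotheses.

She should stain the spare sections, starting with controls. Phospho-Ser19 MLC should be cytoplasmic and mainly basal, while phospho-Thr18/Ser19 MLC should trace spinous and granular cell borders. In treated sections, she should expect less of each and interrupted borders.

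For each model separately, she should calculate (treated mean − background)/(control mean − background). The whole epidermis comes first, followed by individual layers and border continuity. No standard fold change exists, so she needs independent pilot cultures to estimate hers. A ratio below one need not mean that the cytokines failed. CCL20 induction and a rise in monolayers treated alongside would show that they worked.

Next, she should measure E-cadherin and β-catenin as proteins, because their transcripts may hold steady, and assess differentiation with keratin 10. A 48-hour sample will make protein loss easier to see. YAP should be reported separately as mean nuclear over adjacent cytoplasmic intensity, after background subtraction.

To probe mechanism, she can add 20 μM KD025, a ROCK2 inhibitor that preserves junctions and restrains YAP without clearly altering diphosphorylated MLC in inflamed tissue. Off-target action is possible. Blebbistatin and Y-27632 are harder to interpret, because each alone disturbs monolayer junctions and sends YAP into nuclei.

Support for the reversal is narrow, so her own sections should decide the wording. That wording should refer to phosphorylation, since staining does not measure tension.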